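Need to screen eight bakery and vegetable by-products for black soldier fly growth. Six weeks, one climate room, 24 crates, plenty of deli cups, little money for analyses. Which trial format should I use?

Screen all eight in deli cups, then confirm the best few in crates. Cups give you cheap replication, but they lose heat and water faster, so trust them for shortlisting rather than predicting yield. The ranking can change in crates, where some feeds heat up far more than others.

Run five cups per by-product plus a chicken feed control, 45 in all, randomised within shelves at 27 °C and 60 to 70% humidity. Give each mesh-lidded 500 ml cup 100 five-day-old larvae from one batch and 25 g of feed dry matter. Aim for about 70% moisture by wetting bakery products and draining or partly drying vegetables. Weigh 20 larvae per cup every three days, return them, and harvest at the first prepupae or day 14.

Use week one for preparation, weeks two and three for cups, and weeks four and five for crates, leaving one spare. Test the best five diets and the control in four crates each, at about four larvae per square centimetre. Probe each crate's core daily from setup, as an early heat peak can be gone by harvest. If a diet runs hot and grows poorly, retry it with cooling before blaming its nutrition. Include a bakery and vegetable blend, since they often do better together. If the by-products will only ever be supplements, screen each at half the dry matter of the control diet instead.

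Rank on dry larval yield per unit of dry feed, backed by survival, and save paid analyses for the finalists. Freeze all the feed at the start, and book both batches of larvae now.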